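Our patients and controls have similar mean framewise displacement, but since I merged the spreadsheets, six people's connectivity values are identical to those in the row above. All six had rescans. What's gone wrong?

Most likely the rescans' IDs failed to match during the merge, and the resulting blanks were filled from the row above. Motion wouldn't produce identical values. Look up those six in the original connectivity output, then work through these possibilities:

1. If their original values are distinct, check for mismatched labels, such as a rescan suffix or a different session number. A pandas ffill or merge_ordered with filling can copy the preceding row, as can an approximate VLOOKUP, which is Excel's default. Standardise the IDs and use exact matching with no filling.

2. If the row above belongs to the same person, the join has probably matched one result to both scan records. Choose one session per person by a consistent quality rule, and join on both participant and session.

3. If the duplicates are already in the original output, the extraction loop probably missed the rescan file and reused the previous person's result. Correct the path, make missing files raise an error, and rerun those six.

Rebuild the table from the source files, since other rows may be affected too. In pandas, merge with how="outer", validate="one_to_one" and indicator=True to expose duplicate keys and unmatched rows. Then repeat the motion comparison, making sure each person's displacement and connectivity come from the same scan.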